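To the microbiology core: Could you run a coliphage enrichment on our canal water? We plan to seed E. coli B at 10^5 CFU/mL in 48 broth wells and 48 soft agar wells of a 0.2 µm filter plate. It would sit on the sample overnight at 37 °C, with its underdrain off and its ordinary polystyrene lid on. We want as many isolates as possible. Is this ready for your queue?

Thank you for the details. We paused over the combination of tiny volumes, an air gap above them and a permeable base below. It is natural to assume that a vessel standing on water will take up whatever it loses. But vapour can leave through the gap, liquid can run down through the base, and nothing ensures an equal return.

In your setup the gap is under the polystyrene lid. Wells covered that way lose liquid even while touching the sample, probably through evaporation, drainage or both. We would expect reduced titres from your broth wells and possibly nothing from the agar half, which would cost you any phages that do best in agar.

We therefore ask for one change, which is to seal every well with adhesive PCR film. You needn't preserve airflow, because phages cross the membrane without wicking and multiply on E. coli in closed wells. We will press the film firmly around each rim without loading the membranes, then set the plate on your water in a lidded tray wrapped at the joint with Parafilm. We will also compare starting and final volumes, and rerun any shrunken wells under a better seal before reporting them as negative.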